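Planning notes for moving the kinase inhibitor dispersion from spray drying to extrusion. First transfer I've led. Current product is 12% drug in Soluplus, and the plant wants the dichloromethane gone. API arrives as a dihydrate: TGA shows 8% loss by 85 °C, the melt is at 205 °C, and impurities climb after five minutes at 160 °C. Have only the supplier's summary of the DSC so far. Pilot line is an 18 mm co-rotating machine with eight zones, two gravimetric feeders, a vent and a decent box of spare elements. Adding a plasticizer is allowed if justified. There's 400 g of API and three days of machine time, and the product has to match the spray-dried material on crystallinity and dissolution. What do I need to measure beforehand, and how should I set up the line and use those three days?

I'll aim to dehydrate the API inside premelted Soluplus, then vent the water. Some hydrates become briefly disordered and easy to dissolve as they dry, but can recrystallize in a preblend before the polymer flows. The 205 °C melt is probably the anhydrate's, and that form may dissolve too slowly below 160 °C.

Beforehand, I'll spend 15 g on open and sealed-pan DSC, variable-temperature XRPD, particle size and blend stability by HPLC. Fading diffraction peaks and an exotherm after dehydration suggest disorder, while direct conversion to crystalline anhydrate removes that advantage. The deciding test is stirring hydrate and dried API into Soluplus at 75, 110 and 145 °C, with 0, 5, 10 and 20% triethyl citrate.

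Polymer, plasticized to roughly 1,000 to 10,000 Pa·s at the API port temperature, enters zone 1 and is kneaded in zones 2 and 3 at 120 to 140 °C. Zones 4 onward start near 75 °C, torque permitting, keeping the melt below recrystallization. Fully hydrated API enters at 5, immediately before a 90° kneading block. I'll vent at 7, raising 7 and 8 toward 130 °C for drying only once the strand is crystal-free. I'll start at 0.5 kg/h and 200 rpm, or 65 g/h API after correcting for water, using a 1:1 polymer premix only if feeding is unsteady.

Day one is placebo, for torque, melt temperature and residence time. Day two uses 150 g to compare this route with an anhydrate control and plain extrusion at 140 to 150 °C, which wins if equally amorphous and pure without plasticizer. Day three repeats the winner with 150 g, leaving 85 g spare.

I'll compare XRPD, polarized microscopy, Tg, water, impurities and dissolution against spray-dried material, testing several sieve cuts because extrudate is denser, and start 40 °C/75% RH stability. If crystals persist, stronger mixing and finer API come before more heat.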